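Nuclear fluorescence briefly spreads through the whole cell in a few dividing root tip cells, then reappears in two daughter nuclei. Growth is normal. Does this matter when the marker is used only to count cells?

No, this is normal and the marker is fine for counting. Plant cells break down their nuclear envelope during mitosis, so a soluble nuclear protein spills into the cytoplasm and is imported again once the daughter nuclei form. That is just what you'd expect from a fluorescent protein carrying a nuclear localization signal, and the diffuse phase typically lasts a few tens of minutes.

The only consequence is that a cell caught in mitosis may be missed or miscounted. Usually only a few percent of meristem cells are at that stage, so the error is small, and a few habits keep it consistent:

- Choose one rule for all samples. I'd count a diffusely labeled cell as one, and count two as soon as two distinct nuclei are visible.
- If you count automatically, compare the output with manual counts in about five roots. Software can miss diffuse cells or merge closely spaced daughters, but a small error that is similar across groups rarely needs correcting.
- For counts along a cell file, add a wall stain. In Arabidopsis, a minute or two in 10 µg/mL propidium iodide outlines the cells, so you won't mistake a dividing cell for a gap. With a red nuclear marker, check that you can separate the two signals.
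- If you follow cells over time, image every five to ten minutes and let the tracker bridge several missing frames, so that division doesn't register as a lost cell.

Take more care if you compare a mutant or treatment that holds cells in mitosis, because missed cells would then be concentrated in one group. Tallying the diffuse cells separately in a few roots will show whether that is happening.

If you later want to score mitotic stages or track lineages, a histone fusion such as H2B-YFP is better because it stays on the chromosomes throughout division. For cell counts, carry on with the line you have.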